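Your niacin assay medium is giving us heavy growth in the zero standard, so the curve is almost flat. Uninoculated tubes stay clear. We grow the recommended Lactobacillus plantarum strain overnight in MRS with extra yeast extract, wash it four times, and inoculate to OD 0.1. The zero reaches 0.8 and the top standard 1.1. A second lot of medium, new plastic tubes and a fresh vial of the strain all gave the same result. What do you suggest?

My best bet is that niacin is coming in inside the cells, so I would use a much smaller, depleted inoculum. Cells grown in enriched MRS store plenty as NAD and related compounds, which washing does not remove. Going from OD 0.1 to 0.8 takes only three doublings, which those reserves could support. Your repeats also make the medium lot, tubes and stock culture unlikely causes.

Drop the extra yeast extract, and grow the culture for 16 to 24 hours at 35 to 37 °C. Wash it in sterile saline, adjust the suspension to about OD 0.1, and add 50 µl per 10 ml tube. That gives a starting OD of about 0.0005, which is 200 times lower than now. If the zero is still high, incubate the washed cells in niacin-free assay medium for four to six hours before diluting, or preculture overnight in assay medium containing niacin at the level of a middle standard.

You can check this in one run. Set up zero and top standard tubes with your current inoculum and with 10, 100 and 1,000-fold dilutions of it, and read them at 18 to 24 hours against uninoculated medium. With carryover, the zero will fall sharply while the top standard stays high. Choose an inoculum that gives a zero below about 0.1 to 0.2 with strong growth at the top, then run the full curve, keeping the incubation time fixed.

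If the zero stays high even with the smallest inoculum, niacin is probably entering through something common to every run, such as the water, saline or the flask used to prepare the medium. Clear uninoculated tubes only show sterility, so they don't exclude this. Remake everything with fresh purified water in new or acid-washed vessels, and keep spatulas and stir bars away from yeast extract and MRS powder. If that fails too, send us both lot numbers and the dilution results so that we can investigate the medium.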